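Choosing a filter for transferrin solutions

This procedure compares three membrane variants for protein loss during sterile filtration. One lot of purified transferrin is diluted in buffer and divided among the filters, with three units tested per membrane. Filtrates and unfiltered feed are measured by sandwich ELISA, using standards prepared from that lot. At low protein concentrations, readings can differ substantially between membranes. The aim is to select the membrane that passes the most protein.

1. Use one standard curve for all filtrates. Separate calibration matters when samples contain different protein variants, which may be detected unequally after capture despite similar binding to each antibody alone. In this comparison only the membranes vary. Feed, filtrates and standards all contain one lot of transferrin, so the standard already matches.
2. Pass equal volumes through equal membrane areas. Adsorptive loss depends on how much protein meets how much surface.
3. Dilute samples and standards in the same assay diluent, and run duplicates on one plate. This keeps buffer and plate differences out of the comparison.
4. Fit a four-parameter logistic curve and use readings within its working range. Values near either plateau give imprecise concentrations.
5. Correct for dilution and calculate recovery as 100 × filtrate concentration / feed concentration. Using the measured feed allows for losses before filtration.
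6. Choose the membrane with consistently highest recovery across its three units. Lower readings can be treated as filtration losses, with no additional standards needed.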